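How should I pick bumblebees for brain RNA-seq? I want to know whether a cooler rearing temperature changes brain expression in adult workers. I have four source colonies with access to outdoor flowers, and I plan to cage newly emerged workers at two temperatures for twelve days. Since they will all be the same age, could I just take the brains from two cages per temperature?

A quick comparison could credit temperature with differences in the workers' physiological state. Same-age caged honeybees become nurse-like or forager-like by day 8, even in dark incubators, and those states differ in about ten times as many brain genes as gut microbiota treatments do. That is known for laboratory honeybees aged 8–15 days in groups of about 20–100. In bumblebees, treat it as a possibility to check.

Draw workers at random from many cages, and collect nurses and returning pollen foragers from your colonies. Hold brains and matching carcasses at −80°C. Extract surface hydrocarbons from each gutted thorax and abdomen with a ten-minute hexane soak, reduce to about 100 µL, and run GC–MS. Cluster the relative peak areas by Ward's criterion on Euclidean distances. See whether the references separate and whether your caged workers divide between them.

If they do, try classifying bees first and selecting the same mix for both temperatures. This may not improve the comparison, and it removes some real effect if temperature alters state. Pilot it on a few brains before ordering the remaining libraries.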